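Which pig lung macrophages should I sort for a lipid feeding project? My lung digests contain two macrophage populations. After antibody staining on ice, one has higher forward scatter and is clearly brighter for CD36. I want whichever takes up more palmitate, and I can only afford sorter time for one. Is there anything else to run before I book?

**Best answer:** Most people would take the big, CD36-bright cells, but that rule can select the wrong population. In naive mouse peritoneum, small MHCII+CD206+ macrophages stain dimmer than F4/80-high residents yet accumulate more BODIPY C16. MHCII-high cells also gain surface CD36 within 20 minutes at 37 °C, possibly from an internal pool that cold staining misses. CPT1A, mitochondrial potential and Cd36/Pparg transcripts rank those subsets correctly.

Pig lung may behave differently, so test it:

1. Give one million cells 20 minutes at 37 °C in 200 µl RPMI with 0.5 mM BSA, 5 µM BODIPY C16, 5 nM TMRM and 20 nM MitoTracker Deep Red.
2. Wash twice in cold BSA buffer, stain for viability and subset markers, and acquire immediately. Compare populations within each pig.
3. Stain CD36 on warmed and chilled aliquots. A background-subtracted warm/cold ratio above one suggests that ice understates that population's available receptor.
4. Look for agreement from intracellular CPT1A, TMRM and any transcript data.

Sort whichever population takes up more probe. Crediting CD36 for that uptake would require blockade or deletion.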